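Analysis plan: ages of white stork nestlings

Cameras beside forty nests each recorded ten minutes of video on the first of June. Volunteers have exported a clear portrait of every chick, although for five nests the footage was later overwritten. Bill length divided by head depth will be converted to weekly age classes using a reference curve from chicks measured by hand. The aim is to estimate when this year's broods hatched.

Measurements will come from a frame search for every chick with footage, regardless of portrait quality. The scorer will follow the head as it turns and choose the moment when the bill lies closest to a right angle with the viewing direction.

Portraits alone would tend to make chicks too young and hatching too late. A slightly turned head still passes for a profile, yet its bill shrinks by the cosine of the turn while head depth barely changes. A 20-degree turn removes about 6%, enough to demote a chick near a boundary.

Chicks from the five nests without footage will be reported as young, half-grown or well-grown, with the likely underestimation stated. Unmeasurable chicks will be placed in those groups by eye where possible.

The size of this bias in storks is uncertain, so we will assume no correction factor. A random subsample will be scored from both portrait and chosen frame. By portrait class, we will tabulate the share that move and their average signed change, with bootstrap intervals, and combine weeks that prove unstable.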